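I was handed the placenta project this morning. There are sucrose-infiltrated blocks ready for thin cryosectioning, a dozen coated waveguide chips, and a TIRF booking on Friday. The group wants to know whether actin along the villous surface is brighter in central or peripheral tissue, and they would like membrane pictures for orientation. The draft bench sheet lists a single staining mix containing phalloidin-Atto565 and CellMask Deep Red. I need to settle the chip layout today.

That mix has to change. Those two stains together leave dense bright deposits on the waveguide, which I could end up measuring as villous actin. Having Atto565 instead of Atto647N doesn't protect me, because the trouble comes from combining phalloidin with CellMask.

Orientation only needs a neighboring section, so I'll make six chip pairs, one chip for actin and one for membranes, with separate wash dishes. Sytox Green on both will give me nuclear landmarks. The evidence is slim, so I'll borrow another chip, co-stain it, and compare its bare surface with my actin chips at unchanged settings.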